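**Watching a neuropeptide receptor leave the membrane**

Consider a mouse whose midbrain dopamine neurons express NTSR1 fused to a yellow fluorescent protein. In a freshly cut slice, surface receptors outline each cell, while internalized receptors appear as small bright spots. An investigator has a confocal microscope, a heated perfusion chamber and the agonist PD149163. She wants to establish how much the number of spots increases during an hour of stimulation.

Most people would begin by recovering the slices in drug-free solution, as for electrophysiology. This yields healthy neurons, but healthy neurons are not necessarily unstimulated ones. The blade probably liberates endogenous peptide, which starts internalization long before the first image. With more spots at the outset and fewer surface receptors in reserve, the agonist seems weaker than it is.

The remedy is to occupy the receptors with a reversible antagonist until imaging begins. One might fear that the antagonist would linger and spoil the experiment, but a high agonist concentration still produces clear internalization.

Prepare 250 μm slices at 4 °C in a carbogenated mixture of (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂. Warm them in this mixture to 33 °C for 30 minutes, then store them at room temperature. **Keep 1 μM SR48692 present throughout storage.** Including it during the warm period is also sensible.

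When ready, place one slice in antagonist-free, carbogenated ACSF at 31–34 °C, made with (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂. Capture an initial stack, introduce 10 μM PD149163, and repeat the stack at 15, 30, 45 and 60 minutes. Refer counts of vesicle-sized spots to that slice's initial value, which will seldom be zero.

Untreated slices and slices left in antagonist should hold level or decline a little, and stimulated slices should diverge from them within 15–30 minutes. A slow response despite crisp outlines calls for longer washout. Afterward, replace whatever contacted agonist, and clean whatever contacted antagonist with 70% ethanol and then water.

The evidence is modest. Peptide release is inferred and the advantage is unquantified, so measure it by also stimulating slices that had no pretreatment. Remaining antagonist may bias potency, onset and low-dose measurements. Each new receptor also needs testing, since redistribution of delta opioid receptors resists antagonist and requires silencing the tissue through ion substitution.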